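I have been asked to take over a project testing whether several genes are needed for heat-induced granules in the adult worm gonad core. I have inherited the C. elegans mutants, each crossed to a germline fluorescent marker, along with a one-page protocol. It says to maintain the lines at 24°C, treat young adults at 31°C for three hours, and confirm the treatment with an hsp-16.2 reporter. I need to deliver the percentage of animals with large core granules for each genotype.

The 24°C maintenance step catches my eye. It presumably keeps the transgene from silencing, but it also leaves fewer than one in ten otherwise normal animals making large core granules. Every mutant could look defective. Neither the reporter nor the oocytes would warn me, as both still respond after warm growth.

I will therefore have all genotypes hatch and feed at 20°C, with a thermometer beside them. I cannot count on an overnight downshift. Should the marker go dark, I will stain for CGH-1 or cross in endogenously tagged TIAR-1.

For each run, I will collect mid-L4s, allow 18–20 more hours at 20°C, and do the three-hour, 31°C immersion on sealed, seeded plates. Imaging must follow directly. Pilot pictures of treated and untreated controls will fix my boundaries for large, small and none, with perinuclear P granules excluded and oocytes recorded apart.

Before judging any mutant, I want roughly 85% or more of heated controls positive. Only one laboratory's evidence supports this precaution, so I will include a 24°C control plate once and see for myself.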